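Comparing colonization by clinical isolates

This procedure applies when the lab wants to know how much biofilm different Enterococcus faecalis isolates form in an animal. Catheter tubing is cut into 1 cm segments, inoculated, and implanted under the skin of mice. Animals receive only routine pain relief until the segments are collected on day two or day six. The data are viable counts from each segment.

1. Leave the segments whole. Splitting them and placing them lumen down matters when testing systemic antibiotics, because tissue plugs in unperfused tubing can shield bacteria from the drug. These mice receive no antimicrobial, and intact tubes support biofilm well.
2. Match lengths and inocula, and plate spare segments, because unequal starting loads could be mistaken for growth differences.
3. Rinse, sonicate and plate all explants identically, so that recovery is comparable.
4. Average log10 CFU within each mouse before comparing isolates, because segments sharing an animal are not independent.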